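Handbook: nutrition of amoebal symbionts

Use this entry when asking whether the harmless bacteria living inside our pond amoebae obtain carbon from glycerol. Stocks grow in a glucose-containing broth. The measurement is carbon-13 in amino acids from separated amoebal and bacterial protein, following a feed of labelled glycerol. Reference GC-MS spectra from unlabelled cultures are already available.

1. Maintain stocks with glucose so that they start healthy.
2. Wash, then feed 20 mM [U-13C3]glycerol in parallel media with and without glucose. Merely lowering glucose is unreliable, because 2.5 mM can erase host and bacterial labelling in Listeria-infected J774A.1 macrophages. Whether amoebae behave similarly needs this check.
3. Collect after about six hours initially, comparing viability and symbiont counts, because longer deprivation may harm the host.
4. Use the glucose-free condition if only it gives labelling. Record two unlabelled fractions as inconclusive, because the glycerol may never have entered.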